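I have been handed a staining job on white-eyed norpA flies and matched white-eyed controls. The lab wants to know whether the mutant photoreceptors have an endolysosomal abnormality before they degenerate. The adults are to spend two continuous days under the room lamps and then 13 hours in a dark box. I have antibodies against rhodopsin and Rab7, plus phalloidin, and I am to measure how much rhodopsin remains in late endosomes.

Do I need stronger lamps? I would if I were measuring Arl8 compartments in white-eyed flies with a mild crumbs allele. That phenotype depends on light, and even the controls only show their normal Arl8 rows reliably with bright days. There I would use 12 hours at 2,100–2,500 lux followed by a dark night, because dim housing could hide the difference.

But these are norpA flies, and my readout is retained rhodopsin. Two continuous days of room light followed by 13 dark hours is enough to reveal that defect. The planned exposure already suits the question, and extra brightness could damage cells that I need intact.

I will go ahead as planned. Both genotypes will sit on the same shelf, enter the box together and be dissected and stained in parallel. I will confirm with phalloidin that the rhabdomeres are intact, image everything at the same settings, and compare rhodopsin in Rab7-positive compartments. Each fly will count as one replicate, however many stacks I take from it.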